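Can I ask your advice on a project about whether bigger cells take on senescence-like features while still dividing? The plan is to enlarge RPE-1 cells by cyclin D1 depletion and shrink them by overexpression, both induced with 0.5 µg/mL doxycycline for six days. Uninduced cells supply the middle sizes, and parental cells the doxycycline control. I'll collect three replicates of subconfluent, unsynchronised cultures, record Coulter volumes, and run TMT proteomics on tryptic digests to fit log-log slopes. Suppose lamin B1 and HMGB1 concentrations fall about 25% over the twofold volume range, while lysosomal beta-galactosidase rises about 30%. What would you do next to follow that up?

Your TMT signal measures each protein's share of total protein, averaged over the culture. A 25% fall across a doubling in volume gives a slope near −0.4, meaning about 1.5 times as much lamin B1 and HMGB1 per cell if protein density holds. Beta-galactosidase has a slope near +0.4.

Could you see that without any size effect? Cyclin D1 changes the G1 fraction, but even an illustrative shift from 45% to 75% would require these proteins to be about 2.5 times more concentrated outside G1 to explain the fall. That is implausible for abundant, long-lived proteins such as lamin B1 and HMGB1, so phase mixture should contribute little.

A senescent minority could also move the averages. If those cells lost 80% of their lamin B1, they would need to supply roughly 30% of the protein, which should be conspicuous. A smaller group could contribute to the beta-galactosidase rise, but it would mainly affect the depleted cultures, rather than produce a steady trend from small through middle sizes.

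I would take this as a graded, senescence-like shift with size, and next show it in individual dividing cells. Label with EdU for about 48 hours, then measure lamin B1, HMGB1 and beta-galactosidase against total protein in EdU-positive cells of matched DNA content. I expect the trends to persist. Then sort parental G1 cells by size to confirm them without manipulating cyclin D1, and replate the fractions to ask whether larger cells enter lasting arrest more readily.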